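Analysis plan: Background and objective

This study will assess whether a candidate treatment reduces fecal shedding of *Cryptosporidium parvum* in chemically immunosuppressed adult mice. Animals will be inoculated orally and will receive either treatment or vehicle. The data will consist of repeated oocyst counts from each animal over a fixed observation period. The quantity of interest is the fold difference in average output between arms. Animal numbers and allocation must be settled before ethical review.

Mice will live in fours for the whole study and will be separated only for about ten minutes per pellet collection. Caging them alone would simplify the statistics, but it can leave nearly half the controls without detectable shedding and cut output by roughly an order of magnitude. That loss can outweigh the gain in independent replicates.

Because the evidence for this effect is narrow, a pilot in the intended housing will supply shedding frequency and variance. The sample size for independent animals will be multiplied by 1 + (m − 1)ρ, with m = 4 and within-cage correlations ρ of 0.1, 0.3 and 0.5. Any shortfall will be met by adding cages. Cages will be randomized within shipment.

Each marked mouse, including nonshedders, will contribute log(mean count + 1) to a model containing treatment, any shipment blocks and a random cage effect.

Efficacy will be interpreted only after confirming that controls reached the planned frequency and intensity. Flow cytometry will verify selected positive and negative samples. Deaths and separations that alter group size will be reported.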